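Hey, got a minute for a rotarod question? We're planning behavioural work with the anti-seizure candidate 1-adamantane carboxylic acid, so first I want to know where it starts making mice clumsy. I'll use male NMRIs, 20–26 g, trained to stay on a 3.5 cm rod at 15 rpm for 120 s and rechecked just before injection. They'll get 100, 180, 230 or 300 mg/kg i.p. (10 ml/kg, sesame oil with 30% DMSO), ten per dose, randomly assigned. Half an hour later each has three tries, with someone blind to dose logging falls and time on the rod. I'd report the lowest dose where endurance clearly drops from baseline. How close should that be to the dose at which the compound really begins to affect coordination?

Let's put the solvent on the board first. A 25 g mouse gets 250 µL containing 75 µL DMSO, or about 3.3 g/kg. That is substantial, around where spontaneous activity can begin to dip. To fool us, though, it must make trained mice repeatedly fall from a fairly easy 15 rpm rod half an hour later. We would expect most to manage that task. Solvent is also constant across doses, so normal performance at 100 mg/kg would largely clear it. A vehicle group is worth including because baseline alone could not settle the matter if every group dropped.

Next we check delivery. With a molecular weight of about 180, we are giving roughly 0.55–1.7 mmol/kg. A small lipophilic acid should be appreciably absorbed by 30 minutes, although oil may delay its peak, so our threshold belongs to that time point. DMSO and sesame oil separate, so we need a uniform emulsion mixed just before each injection.

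Then we look at resolution. Our steps are 80, 50 and 70 mg/kg. If 100 looks normal and 180 clearly impairs performance, onset lies somewhere between them, and reporting 180 overshoots by less than 1.8-fold. For the higher intervals, the factor is at most about 1.3. The 120-second ceiling and three tries can hide subtle clumsiness, but logging every fall and latency helps us catch a meaningful deficit.

We should therefore land within about one dose step of the real onset of rotarod impairment, usually on the high side, with the drop reflecting the compound. We would report both the highest unaffected dose and the lowest impairing dose at 30 minutes, and plan behavioural work at or below the former. If 100 mg/kg already impairs performance relative to vehicle, we need lower doses to bracket the onset.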